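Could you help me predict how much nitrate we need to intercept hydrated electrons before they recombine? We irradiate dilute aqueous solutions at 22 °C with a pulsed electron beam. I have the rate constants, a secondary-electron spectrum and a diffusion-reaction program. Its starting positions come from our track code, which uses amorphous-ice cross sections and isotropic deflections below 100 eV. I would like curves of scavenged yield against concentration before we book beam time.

Regenerate the starting positions first. Ice elastic values turn electrons too slowly for liquid water, placing them too far from their reaction partners. You would underestimate recombination, and hence the nitrate needed to compete with it. No single multiplier repairs all energies.

1. Keep the ice vibrational losses, but load elastic mean free paths λ derived from liquid microjets, with their matching angular distributions. Set σ = 1/(nλ), where n = 33.4 nm⁻³.
2. Sample θ by inverting the cumulative distribution of (dσ/dΩ)sin θ, and draw the azimuth uniformly.
3. Compare with photoinjection distances below 2.5 eV. At 8–14 eV, aim for the radiolysis root-mean-square separation of about 7–8 nm, then repeat with your whole spectrum.
4. If distances stay long around 5–15 eV, try ending tracks through transient anion capture before touching the elastic data. Its strength is fitted, so calculate your nitrate curves with and without it.

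Laboratories have had mixed results with this approach, so let step 3 decide whether your positions are ready for the chemistry.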